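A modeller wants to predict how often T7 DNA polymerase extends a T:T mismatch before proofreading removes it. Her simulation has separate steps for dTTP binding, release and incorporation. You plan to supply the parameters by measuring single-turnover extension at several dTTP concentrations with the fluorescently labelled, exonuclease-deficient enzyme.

**1. Can the rate midpoint set the ratio of her release and binding rate constants?**

It should not. In this reaction the midpoint, Km, is more than an order of magnitude above the net Kd on a dideoxy primer. The rates still follow a hyperbola, and release is roughly thirty times faster than extension, so the usual checks give no warning. Equating Km with Kd likely makes binding severalfold too weak.

**2. Can the dideoxy value replace it?**

No. Her primer has a 3′-OH, and removing that group probably tightens binding about threefold. That leaves four- to fivefold of the gap with no settled cause.

**3. What should you measure and send?**

Collect stopped-flow fluorescence on the normal primer with 100 nM enzyme, 2 µM thioredoxin, 150 nM DNA, 12.5 mM Mg2+ and 0.05 to 3 mM Mg-dTTP. Verify that release beats extension, then fit traces and product formation simultaneously, adding steps only when needed. The constants depend on the scheme, so send both together. Meanwhile, have her represent extension as one step with rate kmax[dTTP]/(Km + [dTTP]).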